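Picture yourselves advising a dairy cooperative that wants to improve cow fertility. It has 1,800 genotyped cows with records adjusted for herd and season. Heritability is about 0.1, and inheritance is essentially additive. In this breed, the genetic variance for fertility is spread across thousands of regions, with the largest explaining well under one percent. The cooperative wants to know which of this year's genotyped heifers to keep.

Now, you may remember that a tuned random forest can outrank GBLUP on an additive trait, particularly with a small reference population and low heritability. We have both of those conditions. But what else does that result need? It needs very few QTL, around 50, so that trees can concentrate on markers near a handful of large effects. As QTL are added, forest accuracy falls while GBLUP's stays nearly level.

So look again at our cows. Thousands of regions contribute, and even the largest is tiny. There is no sparsity to exploit, and few records and low heritability will not create any. Giving all markers the same prior variance suits this trait well.

We therefore use GBLUP as usual. Build the genomic relationship matrix for cows and heifers together, estimate the genetic and residual variances, and solve the mixed model equations. Keep the heifers with the best predicted values. When their own records arrive, check the predictions against them, remembering that noisy records give lower correlations than true breeding values would.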